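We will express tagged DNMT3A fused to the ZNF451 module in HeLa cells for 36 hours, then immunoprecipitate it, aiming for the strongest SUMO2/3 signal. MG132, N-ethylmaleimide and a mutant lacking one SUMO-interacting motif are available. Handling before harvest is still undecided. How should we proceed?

Comments: Preserving everything also preserves your target's competitors, which then take more of whatever is scarce. Peptide searches suffer this way when every predicted sequence is kept, because false candidates capture spectra from true ones. Here, undegraded proteins could sequester SUMO2/3 and make DNMT3A seem a poor substrate.

MG132 can lower modification of the corresponding p53 fusion, probably by depleting free SUMO2/3. Labs report differing outcomes, so check this suspicion for DNMT3A.

1. Grow the main cultures without MG132.
2. Mutate both motifs for the inactive control, since one mutation can leave cellular activity.
3. Give one extra well 20 µM MG132 for four hours.
4. Lyse cold with 20 mM N-ethylmaleimide and immunoprecipitate.
5. Compare SUMO2/3-to-tag ratios, adopting MG132 only if it helps.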